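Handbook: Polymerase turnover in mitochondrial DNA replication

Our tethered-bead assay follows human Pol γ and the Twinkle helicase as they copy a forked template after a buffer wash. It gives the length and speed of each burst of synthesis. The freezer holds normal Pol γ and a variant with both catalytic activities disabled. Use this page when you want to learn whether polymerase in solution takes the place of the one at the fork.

Most people would add the variant and look for shorter bursts. However, it might also stabilize Twinkle, masking displacement or lengthening bursts.

1. Test buffer, normal enzyme and variant, matching the protein concentrations, so that binding is separated from catalysis.
2. Compare uninterrupted bursts. Equal lengthening by both proteins points to stabilization, whereas shorter bursts with variant than normal enzyme point to exchange.
3. Look for shortening below the buffer control before claiming displacement, because filling a vacated site cannot cause it.
4. Check whether the variant extends unwinding by Twinkle alone, since stabilization here is only a possibility.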